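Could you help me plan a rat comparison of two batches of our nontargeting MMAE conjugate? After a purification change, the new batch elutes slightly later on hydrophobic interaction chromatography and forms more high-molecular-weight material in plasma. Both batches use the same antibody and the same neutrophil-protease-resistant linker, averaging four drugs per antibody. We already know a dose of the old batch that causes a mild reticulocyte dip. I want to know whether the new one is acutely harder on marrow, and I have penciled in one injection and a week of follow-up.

Your one-week design fits. I would extend it to four weekly injections, read on days 22 to 29, if you were comparing a protease-sensitive linker with a resistant one, because cleavage seems to cause damage that builds gradually. Your batches share one resistant linker. They differ in apparent hydrophobicity and plasma binding, which tend to show their effects within days.

1. Confirm protein concentration, aggregate content and unconjugated MMAE in both batches, so that you can interpret any difference.
2. Randomize five or six rats each to vehicle, old batch and new batch.
3. Give one intravenous injection at your known mildly suppressive dose. This leaves room to see a worse response.
4. Count reticulocytes and neutrophils four and seven days later, and save plasma to compare antibody exposure.
5. Take sternum and femur after the last bleed and grade cellularity.

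Make the direct batch comparison primary, and decide beforehand how large a difference would matter. Deeper suppression with the new batch would be a reason to revisit the purification change.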